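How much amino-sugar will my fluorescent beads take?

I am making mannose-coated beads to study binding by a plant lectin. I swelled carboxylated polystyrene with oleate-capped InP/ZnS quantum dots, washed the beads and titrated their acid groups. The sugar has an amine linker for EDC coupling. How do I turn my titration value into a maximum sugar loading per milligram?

Best answer: Titration counts groups that protons reach, including those your sugar cannot. Oleate-capped dots gather at the bead surface and can leave only a third of the coupling sites while the titrated total rises. Dot-free beads mislead too.

Your dots may differ, so assay the loaded batch. Couple excess N-APPA, a cleavable amine, using EDC/sulfo-NHS. Wash, cleave with TCEP, pellet, and read the pooled supernatants at 343 nm. Your ceiling in nmol/mg is 10⁶AV/(8,000lm), using blank-corrected absorbance A, volume V (mL), path l (cm) and bead mass m (mg).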